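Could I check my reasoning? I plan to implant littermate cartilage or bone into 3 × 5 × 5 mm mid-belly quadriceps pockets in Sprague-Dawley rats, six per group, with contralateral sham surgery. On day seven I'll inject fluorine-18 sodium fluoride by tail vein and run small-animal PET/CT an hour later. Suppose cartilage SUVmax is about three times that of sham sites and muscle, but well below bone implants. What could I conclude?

The obvious reading is that the cartilage implants take up fluoride, though much less than bone does. Fluoride exchanges into accessible hydroxyapatite, so that would suggest a modest amount of mineral in or around the cartilage by day seven.

What gives me pause is the femur. It will be very bright, and SUVmax depends on a single voxel, so could the apparent cartilage signal be spill-in? Small-animal PET has a resolution of roughly 1 to 2 mm, and spill-in falls steeply over a few millimetres. A mid-belly pocket in a rat should leave a few millimetres of muscle between implant and cortex, and the CT lets you keep the region of interest off the bone.

More decisively, your sham pocket sits beside the other femur, in the same animal, with the same tracer dose and uptake time. If femoral signal were reaching that position, it would raise the sham value too, yet sham and ordinary muscle are similarly low. To create a threefold difference, the cartilage regions would have to lie consistently closer to bone than the sham regions across the group. With matched pockets and regions drawn the same way, there is little reason to expect that. The sham also accounts for uptake caused by cutting the muscle and its early healing.

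So the straightforward reading holds. You could conclude that cartilage implant sites show fluoride uptake at seven days that exceeds surgical background by about threefold and remains well below that of bone implants. Report the paired cartilage-to-sham ratios for the six rats alongside the between-group comparison with bone. The result is consistent with early or limited mineralisation, with histology needed only if you want to specify whether that is calcified cartilage or new bone.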